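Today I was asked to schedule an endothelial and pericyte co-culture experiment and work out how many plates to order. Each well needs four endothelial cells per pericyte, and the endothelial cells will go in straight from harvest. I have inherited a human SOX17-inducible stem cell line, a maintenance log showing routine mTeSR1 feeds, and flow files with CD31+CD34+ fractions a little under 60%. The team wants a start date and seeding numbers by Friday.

I could divide the required cell number by 0.6 and seed extra, but then every well would receive about two unwanted cells for every three endothelial ones. I need better purity before the arithmetic is useful.

My first move is to change what the stem cells grow in. Adaptation to albumin-free E8 ahead of SOX17 induction can bring the double-positive share to something like 90%. I would not expect that from turning up FGF2, which is near its ceiling at 25 ng/mL. So the calendar needs room for three E8 passages, a reasonable guess given that no minimum has been defined.

I will thaw into mTeSR1 with overnight Y-27632, let the cells recover, and then move half to E8. The other half stays put as my reference. The case for E8 is narrow, resting on one embryonic line with no known mechanism, so I want to see it work in ours.

Both halves get the same treatment. On day 0, I change to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline, maintained for five days. On day 2, I dissociate, plate more thinly and start 25–50 ng/mL FGF2, which stays until collection. I also need wells without doxycycline and wells without FGF2.

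I will sample both arms daily from day 5 to day 8 for CD31, CD34 and VE-cadherin. I must not count CD34 or VE-cadherin alone, because either can appear before conversion is complete. The best CD31/CD34 result sets the medium and harvest day, and I will bank that stem cell stock.

Then I will check acetylated LDL uptake, tube formation and the ICAM1 response to TNF-α. Any further expansion goes in EGM-2 with SB431542, where falling CD34 is expected.

On Friday I can offer a provisional date. The plate order will follow from measured yield and purity.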